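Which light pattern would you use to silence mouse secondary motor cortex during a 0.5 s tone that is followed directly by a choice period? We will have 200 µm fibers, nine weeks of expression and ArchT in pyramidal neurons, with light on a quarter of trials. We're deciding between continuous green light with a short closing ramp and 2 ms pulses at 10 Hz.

Silencing one of two adjoining periods raises the question of when activity comes back. Circuits quieted by driving their inhibitory cells can remain suppressed unexpectedly long. That is why about 10 Hz can suffice when ChrimsonR excites cortical GABAergic neurons, and why faster trains can intrude on the next epoch.

That advice depends on recruiting inhibitory neurons, however, and you aren't exciting any. ArchT is a pump that hyperpolarizes the pyramidal cells directly while it is lit. Your pulsed option would leave it dark 98% of the time, and the cells would be largely free to fire.

Use continuous light through the tone, with the usual ramp to soften rebound, and validate it as you would any ArchT experiment.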